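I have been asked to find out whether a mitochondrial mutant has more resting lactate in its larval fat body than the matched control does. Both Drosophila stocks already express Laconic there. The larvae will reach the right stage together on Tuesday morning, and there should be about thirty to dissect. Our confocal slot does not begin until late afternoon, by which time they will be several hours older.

My first thought was to stagger the cultures for live imaging, since fixative might erase the signal. But I only need a relative resting difference, and Laconic retains those after brief cold fixation in adult fly mushroom bodies. The evidence is thin and does not cover fat body, so a pilot comes first.

I will bathe fresh fat bodies in 40 mM lactate or PBS alone, then fix them in ice-cold 4% paraformaldehyde for 30 minutes. After rinsing, I will mount them identically and hold them as long as Tuesday's slides will wait. I will excite at 458 nm, unmix the background, and calculate R = Venus/mTFP. Lactate should lower R, and that shift, set against the scatter, will guide my sample size. If nothing shifts, I will image live.

If it works, I will dissect both genotypes in PBS with equally short delays, process them the same way, and compare one value per larva. A lower mutant R would indicate more lactate, although it would not give a concentration.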